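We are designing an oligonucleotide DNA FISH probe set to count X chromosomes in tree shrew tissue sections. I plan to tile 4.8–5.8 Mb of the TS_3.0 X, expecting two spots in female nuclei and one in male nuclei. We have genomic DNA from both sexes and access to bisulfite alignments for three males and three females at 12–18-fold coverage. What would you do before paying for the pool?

Compare female and male DNA depth across the probe interval before designing any oligos. Your interval falls inside a block, at about 4.54–6.14 Mb, that is labelled X but has reads in males and none in females. Probes specific to it would have no target in female nuclei, which you could easily mistake for failed hybridisation.

Why would part of the X be missing from females? The likely explanation is that Y sequence was joined to it during assembly, although TS_3.0 lists no Y. That is an inference, and your choice does not depend on it, because sequence that females lack cannot count their X chromosomes.

Find a new interval as follows.

1. Take all six alignments before any filter requiring coverage in both sexes. Such a filter throws away the very sites you need to see.
2. Calculate mean depth in windows along each possible interval, including positions with no reads. Work locally, since the X as a whole still shows the expected twofold female excess.
3. Scale each animal by its own autosomal depth, average within each sex, and divide the female value by the male value.
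4. Look for a continuous run near two, which fits X-specific sequence. A run near one fits autosomal or pseudoautosomal sequence and will not give your expected spot pattern.
5. Mark runs below about 0.3 as candidate Y, treating that number as a starting point for bisulfite windows. Mismapped reads can lift true Y above it, so a higher value alone does not clear an interval.
6. Confirm those candidates by male-specific PCR on your genomic DNA, with primers placed to avoid amplifying a similar X copy.

Apply the same screen to any autosomal control probe. Leave misplaced blocks out of the design, and spend the money on an X interval that stays near two throughout.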